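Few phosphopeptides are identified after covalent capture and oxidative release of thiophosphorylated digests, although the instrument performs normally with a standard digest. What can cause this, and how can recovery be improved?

The likeliest causes are too little thiophosphopeptide entering the capture and inefficient binding. To locate the loss, blot a PNBM-treated aliquot of the input for thiophosphate ester, and carry a cysteine-free thiophosphopeptide through the procedure, both alone and spiked into your digest. Check the flow-through and eluate by MS.

1. A weak input blot indicates poor labeling. Optimize the kinase and ATPγS analog concentrations, and start with about 1 to 5 mg of protein, since only a tiny fraction becomes labeled. In isolated nuclei, an analog-sensitive knock-in can label too weakly even though it responds to inhibitor. In that case, try expressing extra mutant kinase in the line, confirm that it binds any required partner, and repeat the blot to see whether it helps. Validate hits at endogenous levels, since excess kinase can label nonphysiological targets.

2. Standard in the flow-through indicates failed capture. Failure in buffer suggests old beads, while failure only in the digest suggests competing thiols or incorrect pH. Remove DTT and bind overnight in the dark to fresh iodoacetyl beads, in HEPES near pH 7 with 50% acetonitrile.

3. Good labeling and spike recovery with few sample peptides suggest that the label was blocked or lost beforehand. Keep iodoacetamide and PNBM out of the capture sample, avoid prolonged or warm acid exposure, and confirm that digestion was complete.

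4. Standard that binds but never returns indicates failed release or cleanup. Use fresh Oxone at about 1 mg/mL for ten minutes, then desalt promptly on a StageTip. Use low-bind tubes, and test cleanup separately with an ordinary phosphopeptide.

5. Clear peptide peaks without identifications suggest incorrect search settings. Release yields ordinary phosphate, so search for +79.966 Da, allow methionine oxidation and remove fixed carbamidomethylation.

6. Poor signal from directly injected phosphopeptides suggests adsorption to metal in the LC, which a standard digest won't reveal. Passivate the system or add citrate to the sample.

Cysteine-containing peptides remain attached through a stable thioether, so some sites are lost even when everything works. A second protease can separate those sites from nearby cysteines.

If recovery stays low, immunoprecipitate PNBM-alkylated proteins with the thiophosphate ester antibody and identify them against a negative control. This gives you candidate substrates, although usually without their sites.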